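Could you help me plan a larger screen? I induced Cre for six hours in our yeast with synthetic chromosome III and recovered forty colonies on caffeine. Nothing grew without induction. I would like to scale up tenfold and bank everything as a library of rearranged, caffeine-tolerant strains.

Change the selection before scaling up. Your control cannot reveal unrearranged survivors within the induced culture, and they may be the majority, although evidence across stresses is lacking.

Install a cassette in which Cre switches on LEU2 by inversion between wild-type loxP sites. Induce, then select on caffeine without leucine.

Because switching records only Cre activity, genotype random colonies, treating your original forty separately. Use PCR across loxPsym sites and sequence some negatives. The rearranged share is the PCR-positive fraction plus the PCR-negative fraction multiplied by the proportion of sequenced negatives showing rearrangements. Label untested stocks as candidates.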